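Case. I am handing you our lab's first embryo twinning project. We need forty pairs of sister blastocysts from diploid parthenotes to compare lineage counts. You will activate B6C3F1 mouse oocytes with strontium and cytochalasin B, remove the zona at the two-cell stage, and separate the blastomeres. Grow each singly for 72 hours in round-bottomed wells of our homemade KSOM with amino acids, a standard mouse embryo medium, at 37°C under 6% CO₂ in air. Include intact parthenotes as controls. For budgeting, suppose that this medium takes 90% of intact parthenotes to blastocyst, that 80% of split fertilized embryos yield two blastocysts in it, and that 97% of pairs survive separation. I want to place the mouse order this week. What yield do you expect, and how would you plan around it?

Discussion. Multiplying the figures gives me a starting point. If 97% of pairs survive, 80% yield two blastocysts, and each parthenote half carries a further 90% chance, I get about 63%. Forty pairs would need roughly 65 two-cell parthenotes. But that assumes parthenogenesis and splitting impose independent costs, and neither benchmark involves a split parthenote.

Would the halves simply be too small to cavitate? Mouse cavitation follows developmental time more than cell number, and the fertilized halves manage it, so size alone is no obstacle. Haploidy would hurt, but cytochalasin B retains the second polar body's chromosomes. The major imprinting failures come after implantation. Zona removal and the wells are presumably covered by the fertilized benchmark, so I can put those aside too.

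The culture conditions are harder to dismiss. Gassing with CO₂ in air means nearly 20% oxygen, well above the level in the oviduct, and single culture removes any support from neighbours. I know that mouse parthenotes tend to have fewer cells and more cell death than fertilized embryos. An intact parthenote may have enough reserve to cavitate anyway, as may a fertilized half, while a parthenote half has too little. Blastocyst rates near the ceiling would hide that narrow margin, especially in homemade medium. The intact controls could look excellent while the twins arrest.

Needing both sisters magnifies any such loss. If each half succeeds only 40% of the time, independent fates give about 16% complete pairs, and I would need around 260 embryos. The survivors would also be a selected group for lineage counting. This interaction is a risk I can't size from the supplied numbers, but one culture run would reveal it.

I therefore regard 60% as the optimistic budget, with a substantial chance of much less. This week's order should cover only about thirty split parthenotes and their intact controls, with whole pairs allocated between the specified gas and 5% oxygen. I will size the main order from the number of complete blastocyst pairs in the better condition.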